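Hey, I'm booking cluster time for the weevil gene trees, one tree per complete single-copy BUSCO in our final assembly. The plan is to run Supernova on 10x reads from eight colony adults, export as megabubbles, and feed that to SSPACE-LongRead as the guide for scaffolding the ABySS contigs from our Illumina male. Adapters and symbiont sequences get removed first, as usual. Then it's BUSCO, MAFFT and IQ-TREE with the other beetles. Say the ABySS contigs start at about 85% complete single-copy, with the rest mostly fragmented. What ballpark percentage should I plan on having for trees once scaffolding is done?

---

How much could scaffolding gain? At most about fifteen points. Joining a third to a half of the fragmented genes would give roughly 90%. But that assumes the 85% already complete stay single-copy. Will they?

Adapters and symbionts are removed, so I set those aside. What is in the guide? Supernova expects one diploid individual. Eight adults supply up to sixteen haplotypes, though colony breeding will reduce the variety. Megabubbles output also writes alternative arms as separate records. So I expect many loci to appear at least twice, with different flanking sequence or spacing.

Does that matter if the guide only orders contigs? It would matter little if each contig could be used just once. But SSPACE-LongRead was built with bacterial assemblies in mind, and it can place an apparently repeated contig more than once. It treats each guide record as a long read. Two haplotypes can then look like two separate places in the genome. The same ABySS sequence risks ending up in both.

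Which effect is larger? The pool of genes that can be rescued is under fifteen points. The pool that can be duplicated is eighty-five. Duplicating just a tenth would cancel the likely gain. Phased blocks can span much of a heterozygous insect genome, so half to four fifths is plausible. That would leave about 45% to 20% single-copy. Total completeness could still look excellent, while your filter discards most genes.

As written, I would expect only around 30% to be usable for trees. I think a substantial fall is likely, but the exact figure is loose. I would export the guide as a single pseudohaplotype instead. Then compare duplicated BUSCOs before and after scaffolding, and keep the ABySS contigs for the trees if duplication jumps. With that change, book time for about 85 to 90%.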